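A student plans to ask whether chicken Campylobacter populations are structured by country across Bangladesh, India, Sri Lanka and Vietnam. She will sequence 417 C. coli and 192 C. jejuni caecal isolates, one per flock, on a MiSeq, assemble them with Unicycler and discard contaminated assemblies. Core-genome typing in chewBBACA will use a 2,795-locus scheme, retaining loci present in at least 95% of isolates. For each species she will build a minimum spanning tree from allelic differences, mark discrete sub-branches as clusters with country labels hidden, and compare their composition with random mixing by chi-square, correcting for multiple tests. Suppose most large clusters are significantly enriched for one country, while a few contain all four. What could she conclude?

She could conclude that these chicken Campylobacter populations are largely structured by country, with some lineages shared across all four. Clusters were defined blind and each flock contributes once, so the enrichment reflects neither selective grouping nor repeated sampling of a flock.

Could Campylobacter's frequent recombination have produced the pattern? An imported fragment usually changes only one or a few of the roughly one thousand core loci, and each counts once, however many bases differ. Grouping unrelated isolates would take hundreds of matching replacements, so recombination may blur deep branches but is unlikely to create tight national clusters. The mixed clusters represent widespread lineages, although the tree cannot show how they travelled.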